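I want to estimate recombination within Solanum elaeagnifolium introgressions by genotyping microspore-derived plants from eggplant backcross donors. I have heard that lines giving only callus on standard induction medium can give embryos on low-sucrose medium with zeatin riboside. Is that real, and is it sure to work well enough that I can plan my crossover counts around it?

Yes, it is real in some lines of that very cross. Embryos appear in around a month, whereas callus takes about two. Responsive genotypes form embryos on roughly 40–75% of anthers, although albinos and establishment losses leave about one plant per four to six anthers. That does not guarantee your particular donor, or more doubled haploids than callus would eventually give.

Use the full formulation of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Take anthers rich in vacuolate microspores (5.5–6 mm), allocate half of each bud to standard medium, and culture both sets alike. Score embryos and callus individually at one and two months.

Haploids confirmed by flow cytometry can be genotyped directly. Diploids must have lost nearly all donor heterozygosity, since somatic regenerants represent no meiosis. The recombination fraction is recombinant plants divided by independent microspore-derived plants scored.

If your pilot gives more microspore embryos on the new medium, adopt it and plate your target plant number divided by your observed plants per anther.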